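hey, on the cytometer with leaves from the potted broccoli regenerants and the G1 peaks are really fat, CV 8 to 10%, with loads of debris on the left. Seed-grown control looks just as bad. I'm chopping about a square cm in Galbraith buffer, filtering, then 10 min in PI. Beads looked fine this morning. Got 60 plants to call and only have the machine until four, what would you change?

I'd change the chopping first. Good beads and a bad control point to the prep, and fat peaks with that much debris usually mean crushed nuclei. Take half as much tissue from a young, just expanded leaf, without midrib, in 1 ml of ice-cold buffer. Use a new double-edged razor blade and cut straight down for about 30 seconds, without scraping or mashing. Filter through 30 to 50 µm mesh without squeezing, and keep it on ice.

Next is the staining. You don't mention RNase, and PI also binds RNA, so use 50 µg/ml of each. Less likely is old buffer or interference from leaf compounds, for which I'd use fresh buffer with 1% PVP and raise the Triton to 0.5%.

Spend 20 minutes on three tubes of control leaf: gentle chopping alone, gentle chopping with RNase, and both with the modified buffer. Run on low flow, threshold on PI fluorescence, and gate out debris on PI against side scatter. Take the simplest version that gives a CV around 5% or less. If all three are poor and you have the reagents, switch to Otto buffers. Chop in 0.5 ml of 0.1 M citric acid with 0.5% Tween 20, filter, then add 1 ml of 0.4 M disodium phosphate with PI and RNase just before running.

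Don't chase perfect peaks, because even 8% will usually separate haploid, diploid and tetraploid. Fix the gain on the control, collect 2,000 to 3,000 nuclei per plant, and chop in batches of eight while the previous batch stains, rerunning the control between batches. Broccoli leaves endoreduplicate, so call each plant from its lowest real peak, and keep the threshold well below half the control G1 position or you'll lose the haploids.

Rerun doubtful plants chopped together with control leaf. Any still unclear at four can wait in their pots for another session, or be judged on pollen and seed set at flowering.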